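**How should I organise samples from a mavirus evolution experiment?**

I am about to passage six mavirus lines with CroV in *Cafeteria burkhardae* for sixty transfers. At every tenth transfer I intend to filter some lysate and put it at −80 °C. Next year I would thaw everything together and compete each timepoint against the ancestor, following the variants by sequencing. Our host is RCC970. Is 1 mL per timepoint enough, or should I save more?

No volume will be enough, since free mavirus is no longer infectious after a freeze and thaw. My own hunch is that ice damages the particles. What you can freeze is cells with mavirus integrated in their genomes. Do the following for the ancestor and each sampled line, while the lysate is fresh.

1. Remove CroV with two 0.22 µm filtrations. Amplify weak samples first, as in step 5.
2. Inoculate your original RCC970 stock without CroV. This strain contributes no CroV-inducible virophages of its own. For one week, transfer 1 mL into 20 mL of new medium on alternate days.
3. Use qPCR to find cultures carrying 0.1–0.3 mavirus copies per host genome, where most carriers ought to have just one. Plate at 0.3 cells per 200 µL well, wait a week, and cryopreserve clones that test positive for the mavirus polymerase B gene.
4. Before the competitions, revive the clones and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Double-filter when 90% or more of the cells have died.
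5. That usually gives little mavirus, so allow one passage in unmodified RCC970, with mavirus at MOI 0.01 or below and CroV at 0.1. Filter, hold at 4 °C, and compete within a fortnight.

Each clone samples one piece of a population, so a set of clones need not preserve the original variant frequencies, and variants that integrate or reactivate poorly could be missed. Save several clones per timepoint, and run any whole-population competitions with fresh filtrate.

Rehearse with the ancestor now. Recover it from frozen cells in replicate, include CroV-infected unmodified host as a negative control, confirm that multiplication requires CroV, and check the sequence. Keep live material until thawed clones pass, and spot-check the bank during the year. Begin transfer one when the ancestor has come back infectious.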